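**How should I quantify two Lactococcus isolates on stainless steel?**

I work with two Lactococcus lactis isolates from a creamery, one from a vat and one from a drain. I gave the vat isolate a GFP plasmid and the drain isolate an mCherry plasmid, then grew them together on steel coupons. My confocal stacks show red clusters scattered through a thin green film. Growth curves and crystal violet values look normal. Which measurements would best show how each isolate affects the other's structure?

**Best answer**

Images like yours can arise in three ways. The drain isolate may cluster naturally, it may cluster in response to its neighbor, or its plasmid may make it cluster. Your mixed stacks cannot distinguish these. Neither can growth curves or crystal violet, which tell you how much grew and say little about its shape.

In Streptococcus mutans, an mCherry construct can cause aggregation in one isolate without changing another. The evidence is limited and qualitative, and it does not single out the protein from the rest of the construct. I don't know whether your lactococci are affected, but you can find out. The first two steps are the essential ones.

1. Make the two missing strains, vat-mCherry and drain-GFP. A plasmid that is harmless in one isolate still needs testing in the other.
2. Grow all four labeled strains and both untagged parents on separate coupons for imaging, in three or more independent experiments.
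3. Apply one counterstain that is spectrally distinct from both reporters, and take at least five stacks per coupon. Include fluorescent dextran if your isolates build a glucan matrix. Score film versus clusters, coverage, cluster size and thickness in the counterstain channel.
4. Drop any strain that repeatedly differs from its parent beyond the scatter among replicates. When green and red versions disagree, trust whichever resembles the parent.
5. Choose your pair from the strains that remain. If drain-mCherry alone is altered, use drain-GFP with vat-mCherry and leave your current stacks out of the analysis. If nothing is altered, mix them both ways and confirm that the same isolate clusters in either color. If you cannot form a pair, try a different reporter or backbone.
6. Set up that pair singly and at 1:1, with equal total cells per coupon. Measure height, volume per area and overlap for each isolate, checking vertical sections alongside projections.

Your answer is the difference between each labeled strain in the mixture and that very strain on its own.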